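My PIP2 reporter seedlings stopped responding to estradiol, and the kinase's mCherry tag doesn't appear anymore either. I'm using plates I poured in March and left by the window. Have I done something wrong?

Probably just the plates. Estradiol degrades with prolonged light and warmth, and losing both the response and the mCherry suggests that the kinase is no longer being induced. It's an easy mistake to fix.

Make a fresh 10 to 20 mM stock of 17β-estradiol in DMSO and freeze it in dark aliquots at minus 20 °C. Add it at your usual concentration, typically 5 to 10 µM, once the agar has cooled to about 50 °C. Keep the plates wrapped in foil at 4 °C and use them within a week or two.

For a quick check, put five-day-old seedlings in liquid half-strength MS with 10 µM fresh estradiol, alongside a DMSO control, and look for mCherry after six hours and again the next morning. Include seedlings from a seed batch that worked before.

If mCherry returns, the plates were to blame. If only the older batch responds, suspect silencing or segregation, especially if you've just moved on a generation, and return to the earlier seed or an independent line. If neither responds, check the microscope settings on a known red fluorescent sample, then try a new bottle of estradiol.

In future, germinate on plain plates and transfer seedlings for induction, so that the hormone spends less time under the growth lights.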